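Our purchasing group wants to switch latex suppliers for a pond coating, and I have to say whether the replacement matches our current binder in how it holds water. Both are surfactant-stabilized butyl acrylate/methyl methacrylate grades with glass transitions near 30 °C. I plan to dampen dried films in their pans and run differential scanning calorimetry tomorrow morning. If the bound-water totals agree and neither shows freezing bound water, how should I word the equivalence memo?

Hold the memo, because tomorrow's scans could agree even if the binders behave differently in a pond. Such films take days to absorb water. Newly dampened, neither will show freezing bound water, even at −60 °C, although this type of film shows it after a week submerged. The totals will also fall short of week-soaked values by about 15–50%, depending on formulation, which could conceal a real difference.

Take dry weights for both grades and give them the same immersion of about a week in excess water. Weigh again at loading to get total water by difference. Scan at 5 °C/min between 60 and −60 °C, and use the cooling data. Calculate free water from the peak around −20 °C and deduct it from the total to get bound water. Compare that amount per gram of dry film, along with the freezing bound water peaks around −45 °C.

Track duplicate pieces by daily weighing, since a grade that is still gaining cannot be presented as equilibrated. Base your advice to purchasing on the soaked films, and put the soak duration in the memo.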